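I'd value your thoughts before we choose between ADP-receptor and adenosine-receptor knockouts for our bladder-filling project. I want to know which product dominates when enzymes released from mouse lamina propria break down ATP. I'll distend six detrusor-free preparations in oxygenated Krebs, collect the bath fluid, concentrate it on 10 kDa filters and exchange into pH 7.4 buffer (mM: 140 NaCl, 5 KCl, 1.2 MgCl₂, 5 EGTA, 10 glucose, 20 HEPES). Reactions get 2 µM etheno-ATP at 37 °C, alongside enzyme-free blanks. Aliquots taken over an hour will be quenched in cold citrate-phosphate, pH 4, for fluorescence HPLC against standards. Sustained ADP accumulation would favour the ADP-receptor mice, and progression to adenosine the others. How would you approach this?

Your choice depends on every enzyme between ATP and adenosine reaching the reaction in working order. The 10 kDa filters should retain them, since the relevant nucleotidases are several times larger than the cutoff. Buffer exchange also usefully removes endogenous nucleotides and phosphate that could compete or inhibit.

The exchange buffer is more troubling. It contains 5 mM EGTA and no calcium. Most of the magnesium stays free, so NTPDases, which accept either ion, should still make ADP and AMP, although their relative rates may shift. However, EGTA binds zinc very tightly, and both CD73 and alkaline phosphatase need zinc to convert AMP to adenosine. So do the ENPPs, which take ATP directly to AMP. You could therefore suppress both adenosine formation and the route that bypasses ADP, making ADP or AMP look dominant. Enzyme-free blanks would not reveal this.

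The later steps concern me less. The etheno group can alter rates, but it permits dephosphorylation and largely protects adenosine from deamination, which suits a test of adenosine production. Cold pH 4 quenching is mild enough to preserve the nucleotides, and your standards let you check that the four species sum to the starting 2 µM. Membrane-bound enzymes stay behind in the tissue, but your question is specifically about released ones.

I would make one change: replace the EGTA with calcium at your Krebs concentration in both the exchange and reaction buffers. Do this from the first wash, because adding calcium afterwards may not restore an enzyme that has lost its zinc. I can't say how completely EGTA would strip these enzymes, but I am fairly confident that it risks steering you towards the ADP-receptor mice for the wrong reason.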